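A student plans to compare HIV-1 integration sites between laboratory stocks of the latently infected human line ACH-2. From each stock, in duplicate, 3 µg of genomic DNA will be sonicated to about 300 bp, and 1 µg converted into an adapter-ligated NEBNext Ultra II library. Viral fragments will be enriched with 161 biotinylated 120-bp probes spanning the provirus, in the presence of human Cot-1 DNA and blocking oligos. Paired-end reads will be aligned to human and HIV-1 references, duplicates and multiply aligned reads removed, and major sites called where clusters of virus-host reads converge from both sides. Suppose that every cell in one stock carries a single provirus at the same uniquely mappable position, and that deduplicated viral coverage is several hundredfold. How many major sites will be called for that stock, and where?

One major site will be called, at the position of the shared provirus. Every cell contributes the same two virus-host junctions, and sonication breaks each copy at different points, so many distinct junction fragments survive deduplication. Their uniquely mapping human portions will converge from both sides, meeting at the roughly 5-bp target-site duplication.

Library ligation can occasionally join unrelated viral and human fragments, but could that create a second site? It would require many independent accidents at one human position, in both orientations. Such chimeras instead scatter across three billion bases, mostly as single reads once PCR duplicates are removed. Both replicate libraries should therefore give the same single site.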